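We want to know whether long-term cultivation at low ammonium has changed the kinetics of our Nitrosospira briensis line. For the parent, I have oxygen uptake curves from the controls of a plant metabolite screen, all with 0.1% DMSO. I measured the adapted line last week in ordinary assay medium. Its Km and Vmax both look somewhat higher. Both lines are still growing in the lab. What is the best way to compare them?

First rerun the parent without DMSO, alongside the adapted line. Your present comparison changes solvent and lineage together. In ammonia oxidizers, 0.1% DMSO can take roughly 10% to a third off both apparent constants without any sign in growth, which could explain your pattern. Nitrosospira multiformis appears more vulnerable than Nitrosomonas europaea, but results differ among labs and may not extend to N. briensis, so test it.

Grow four independent cultures per line, wash them, and measure through saturation at matched pH and temperature. Give half of each parent suspension 0.1% DMSO and leave the other half solvent-free. Fit every curve on its own, and judge adaptation from the solvent-free estimates and their confidence intervals.

Next, divide each parent's DMSO estimate by its solvent-free partner. Do this separately for Km and Vmax, because their quotient can conceal a shared fall. Build 95% limits from the logged ratios as mean ± 3.18 × SD/2, then back-transform. Leave the screening data out unless both intervals are contained within a margin small enough for your question.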